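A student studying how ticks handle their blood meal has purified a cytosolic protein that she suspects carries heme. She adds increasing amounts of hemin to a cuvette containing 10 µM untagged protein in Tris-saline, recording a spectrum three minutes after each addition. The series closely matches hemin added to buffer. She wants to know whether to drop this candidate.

**1. What is wrong with the usual quick titration?**

It varies concentration while leaving every reading brief and the heme ferric. A carrier that binds slowly or prefers reducing conditions can look inactive throughout. A TANGO2-family protein, for example, may show no Soret peak for over four hours, yet respond sooner and more strongly with dithiothreitol (DTT).

**2. What should she run first?**

She should incubate protein and hemin, each at 10 µM, both with and without 5 mM fresh DTT, protected from light at 20 °C. She should scan 300–600 nm at mixing, at 30 minutes, and hourly through hour six. From each buffer-corrected spectrum, she subtracts matching protein-only and hemin-only spectra of the same age, because DTT also changes free heme. A band rising near 412 nm suggests binding, and its plateau sets the incubation for a later titration.

**3. What could she conclude?**

Whether tick proteins behave this way is uncertain, so her time course must decide. A peak absent with a nonbinding protein justifies independent confirmation, but does not demonstrate transport in cells.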